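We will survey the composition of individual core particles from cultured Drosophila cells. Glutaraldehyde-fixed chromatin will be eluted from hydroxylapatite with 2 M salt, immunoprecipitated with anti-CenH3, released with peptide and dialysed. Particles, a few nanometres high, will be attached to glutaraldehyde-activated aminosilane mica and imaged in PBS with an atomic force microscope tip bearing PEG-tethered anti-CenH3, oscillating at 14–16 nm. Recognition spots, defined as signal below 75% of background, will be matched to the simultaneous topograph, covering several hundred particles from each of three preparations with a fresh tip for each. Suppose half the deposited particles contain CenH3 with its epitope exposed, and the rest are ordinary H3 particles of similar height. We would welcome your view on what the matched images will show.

The design depends on the two channels reporting different things. Topography comes from the bottom of each oscillation, where the tip meets the sample. Recognition comes from the top, where an antibody that has bound its epitope stretches the PEG tether and restrains the upswing. An amplitude of 14–16 nm is reasonable for a tether of comparable reach, and particles only a few nanometres high should produce little crosstalk with properly adjusted feedback.

Could the tip simply stick to any protruding chromatin and mark H3 particles too? To do so, it would need to hold on through repeated upswings strongly enough to cut the signal by more than a quarter. PEG resists protein adsorption, PBS screens electrostatic attraction, and weak, fleeting contacts rarely sustain that load. Fixation also limits the shedding of sticky histones onto the tip. An occasional false spot is possible, but widespread marking would require a fouled or defective tip, which is unlikely to recur with three fresh tips and separate preparations.

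Some true particles will be missed because binding is probabilistic, while counting several hundred gives a sampling error of roughly two to three percentage points per preparation.

The topographs should therefore show one population of similar-looking particles, with about half, or somewhat fewer, coinciding with dark recognition spots, each within a tether's reach of its particle. Those are the CenH3 particles. The H3 particles and bare mica will be largely unmarked.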